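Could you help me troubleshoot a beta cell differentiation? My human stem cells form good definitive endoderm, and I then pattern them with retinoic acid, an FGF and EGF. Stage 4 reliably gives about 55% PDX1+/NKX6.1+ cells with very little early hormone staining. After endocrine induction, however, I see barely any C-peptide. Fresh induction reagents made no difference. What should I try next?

Cells that score as PDX1+/NKX6.1+ can simultaneously express intestinal genes, particularly in media like yours without BMP inhibition. Neither of your stage 4 readouts would reveal this. Add CDX2 to the same tube and determine what fraction of the double-positive cells express it. If many do, test Noggin at 50 ng/mL for all of stages 2–4. Do not assume that brief stage 2 LDN193189 is equivalent, because it can suppress CDX2 yet leave induction just as weak. This remedy has been tested in few lines, so keep it only if it beats your original on C-peptide+/NKX6.1+ yield.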